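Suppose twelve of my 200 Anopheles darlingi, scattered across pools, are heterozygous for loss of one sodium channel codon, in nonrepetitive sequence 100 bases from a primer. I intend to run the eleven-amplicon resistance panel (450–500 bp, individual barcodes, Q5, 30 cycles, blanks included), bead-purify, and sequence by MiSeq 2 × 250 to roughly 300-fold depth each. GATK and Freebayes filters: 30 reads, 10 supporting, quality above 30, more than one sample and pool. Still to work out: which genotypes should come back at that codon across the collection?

Could sequencing or alignment invent this deletion? Illumina and Q5 errors are mostly substitutions, and nonrepetitive sequence offers little opportunity for slippage or ambiguous alignment. At 100 bases from the primer, the codon lies in a high-quality part of the read, well anchored on both sides. A true heterozygote should give roughly 150 deletion reads out of 300. Errors or misassigned barcodes should give a few at most, below the ten-read threshold and nowhere near half. Twelve carriers across pools also satisfy the recurrence filter.

Expect twelve mosquitoes called heterozygous for the in-frame three-base deletion, 188 homozygous for the intact codon, and no deletion homozygotes.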